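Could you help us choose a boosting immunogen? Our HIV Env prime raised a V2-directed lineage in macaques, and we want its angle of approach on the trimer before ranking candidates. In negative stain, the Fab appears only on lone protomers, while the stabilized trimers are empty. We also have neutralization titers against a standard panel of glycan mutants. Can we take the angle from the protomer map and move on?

Get an intact complex first, because the angle depends on how the protomers sit. Your Fab may leave trimers whole but need the occluded-open state, where outward rotation uncovers V2.

Look in your titers for improvement upon N156 loss. If it is there, introduce N156Q into your otherwise stabilized trimer, preserving N160. Loosening the apex can reveal bound trimers, although few antibodies support this approach.

N156 mutations can also weaken PGT145 binding and increase non-native particles. Verify binding before PGT145 purification, and see intact trimers by EM before adding Fab. Then measure your angle.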